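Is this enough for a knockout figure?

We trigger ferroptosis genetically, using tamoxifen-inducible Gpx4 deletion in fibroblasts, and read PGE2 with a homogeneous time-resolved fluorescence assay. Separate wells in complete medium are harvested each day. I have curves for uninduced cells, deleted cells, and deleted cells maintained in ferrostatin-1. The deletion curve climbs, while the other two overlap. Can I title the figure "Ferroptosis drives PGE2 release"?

Best answer: Those overlapping curves are not sufficient, because the protected knockouts need a baseline that also contains ferrostatin-1. The compound can suppress prostaglandin release in healthy fibroblasts. Deletion might be raising PGE2 by the same factor in its presence, only from a lower level. Changing the trigger or the detector does not remove that possibility.

1. At every harvest, collect uninduced cells (V), deleted cells (I), uninduced cells with ferrostatin-1 (F), deleted cells with ferrostatin-1 (IF), and wells holding only medium (M). Keep serum, solvent, and time since feeding equal. Track cell number and death, as growth will diverge over days.

2. Estimate basal suppression from F/V. Its size has to be established for each system, and a negligible effect would justify your present reading of the rescue.

3. Convert fluorescence to concentration and make sure F lies within the quantifiable range. At a harvest chosen beforehand, run a two-way ANOVA on the logs and examine the deletion-by-inhibitor interaction. Look for IF/F close to one and distinctly smaller than I/V. Comparable ratios fit general suppression and cannot settle dependence. Show concentrations and confidence intervals too.

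4. Check that I is higher than both V and M. Complete medium carries oxylipins that living cells use up, so a curve that only climbs toward M may reflect failing consumption.

5. Seek agreement from a chemical inducer and from FSP1 overexpression, compared with its own uninduced control. Keep measuring PGE2, because Ptgs2 qPCR does not show release. Neither rescue separates peroxidation from death itself.

If you later claim that the response is unique to ferroptosis, compare other death pathways using triggers without TNF. If you feed these supernatants to macrophages, include F, which can increase stimulated IL-6 unaided.

Today's legend can say, "PGE2 rose after Gpx4 deletion and remained at uninduced levels with ferrostatin-1. Suppression of basal production was not excluded."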